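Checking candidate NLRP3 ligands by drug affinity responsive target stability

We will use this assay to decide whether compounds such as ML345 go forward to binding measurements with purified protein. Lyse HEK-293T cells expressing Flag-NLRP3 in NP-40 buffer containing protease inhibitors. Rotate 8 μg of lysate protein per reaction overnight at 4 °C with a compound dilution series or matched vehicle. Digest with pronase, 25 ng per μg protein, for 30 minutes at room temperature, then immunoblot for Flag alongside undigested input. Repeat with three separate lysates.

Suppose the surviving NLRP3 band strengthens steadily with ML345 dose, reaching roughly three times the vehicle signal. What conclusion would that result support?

The band reports how much tagged NLRP3 escapes digestion, so the main alternative to consider is that ML345 slows proteolysis generally. Each reaction contains 200 ng of pronase, roughly 8 pmol, or 0.4 μM in an assumed 20 μL. Compound at 10 μM would be in excess, so the amounts alone don't exclude inhibition. However, if vehicle leaves about 10% of the band, raising that to 30% means roughly halving the cleavage rate. Pronase is a mixture of serine proteases and metalloproteases with broad, overlapping specificities, so ML345 would need to suppress a large share of several activities. Its known reactivity is towards cysteine, which these enzymes don't use for catalysis. The inhibitors in your lysis buffer may slow digestion, but they do so equally in every tube.

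Indiscriminate stabilisation faces a similar difficulty. Your 8 μg of lysate contains roughly 150 pmol of protein and perhaps 1 nmol of cysteine, against 200 pmol of compound in that example. That is around one molecule per protein, which is unlikely to make proteins in general much harder to digest, although it is ample to occupy a site on the few picomoles or less of NLRP3. The argument weakens at high doses where compound could aggregate. Reprobing the same membrane for an unrelated protein that is partly digested would show any general protection at little cost.

A steady, reproducible threefold increase would therefore support the conclusion that ML345 protects NLRP3 from proteolysis, most likely by binding it or a complex containing it. That is enough to take it forward to purified protein, as you intend. It doesn't yet establish direct contact, a binding site or functional inhibition, and the midpoint of the dose curve shouldn't be reported as a dissociation constant.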